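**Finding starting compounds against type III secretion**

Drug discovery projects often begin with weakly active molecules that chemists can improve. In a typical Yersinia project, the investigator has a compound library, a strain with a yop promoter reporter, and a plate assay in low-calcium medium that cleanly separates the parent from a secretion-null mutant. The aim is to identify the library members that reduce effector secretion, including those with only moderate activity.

The reporter signal falls when blocked export leaves negative regulators inside the cell, where they repress yop expression. This feedback appears to require about 70% inhibition or more. A compound that lowers secretion by 30–50% may therefore look exactly like vehicle, and a looser cutoff is unlikely to retrieve it. Clean separation from a null mutant proves only that a complete block is detectable.

Secretion should therefore be the primary measurement for the entire library. Treat a strain expressing YopM–β-lactamase for two hours at 37 °C in low calcium, then centrifuge. Combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read absorbance (A) at 490 nm after 30 minutes. After accounting for cell density, calculate:

Inhibition = 1 − (A_compound − A_null)/(A_vehicle − A_null)

Derive the cutoff from replicate noise, aiming to detect about 30% inhibition. Exclude toxic compounds and β-lactamase inhibitors, and confirm the remainder on gels, even if expression is unchanged.

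Evidence for the feedback threshold is limited. A reporter screen remains acceptable if titrating known inhibitors against gels shows that it follows partial inhibition.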